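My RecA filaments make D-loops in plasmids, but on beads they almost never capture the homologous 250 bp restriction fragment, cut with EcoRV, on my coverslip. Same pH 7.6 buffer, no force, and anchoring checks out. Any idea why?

My best bet is the blunt ends left by EcoRV. Short, fully duplex targets can give almost no capture in force-free bead assays near your pH, even if they react in solution. Your plasmids, if supercoiled, had help, since negative supercoils drive invasion and hold a D-loop in place.

Rebuild the target with 35 to 40 single-stranded nucleotides at each end of the anchored strand, complementary to your ssDNA, which probably give the filament an easier start. Make that strand and a shorter, nested partner by PCR and lambda exonuclease digestion, anneal them and gel-purify. Include a no-RecA control for simple annealing. If you need to study initiation within intact duplex, keep the blunt ends and try pH 6.5, which favours RecA nucleation, but expect fewer captures than with tails.

Check which strand is anchored, too. Your ssDNA must be complementary to it, or complete exchange will carry the bead away with the unanchored strand.

If capture stays poor, run your usual D-loop assay with supercoiled plasmid, linearised plasmid and the free fragment side by side. If only the supercoiled DNA works, your filaments may be pairing and then letting go, so try the beads with 1 mM ATPγS and leave RecA on. For a product that survives without protein, extend the homology to the fragment's free end.

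The other candidate is access, since 250 bp reaches only 85 nm from the glass. If bead-bound filaments react with free fragment but not on the surface, add a nonhomologous spacer of about 1 kb. Failing that, anchor supercoiled plasmid, or form the joints in solution and capture them afterwards.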